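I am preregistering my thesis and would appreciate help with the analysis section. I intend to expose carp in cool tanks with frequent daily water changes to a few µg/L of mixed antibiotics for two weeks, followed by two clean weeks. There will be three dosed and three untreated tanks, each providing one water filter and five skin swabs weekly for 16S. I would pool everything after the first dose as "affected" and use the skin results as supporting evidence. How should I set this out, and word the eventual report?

Drop the pooling. A low-dose shift in water can take the full fortnight to become clear, and about two thirds of the variation explained by treatment is gone after one clean week. Skin stays detectably different for at least two clean weeks, but that cannot establish the water's condition.

Increase to at least four tanks per group, since permuting three against three cannot give p below 0.1. For each date, run PERMANOVA on Bray–Curtis dissimilarities at equal read depth, permuting whole tanks. With eight water samples, chance alone gives an average R² of 1/7. Also compare affected taxa with that day's controls, and match sample numbers when comparing skin with water.

If the data agree, you can safely write, "Water showed no detectable community-wide disturbance after one week of washout," naming any taxa still depleted. "The water recovered" goes too far. So does "flushing cleared the water before the skin," as heavier swabbing could simply reveal a remnant present in both. Preregister separate tests for each date, with exposure history as its own variable.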